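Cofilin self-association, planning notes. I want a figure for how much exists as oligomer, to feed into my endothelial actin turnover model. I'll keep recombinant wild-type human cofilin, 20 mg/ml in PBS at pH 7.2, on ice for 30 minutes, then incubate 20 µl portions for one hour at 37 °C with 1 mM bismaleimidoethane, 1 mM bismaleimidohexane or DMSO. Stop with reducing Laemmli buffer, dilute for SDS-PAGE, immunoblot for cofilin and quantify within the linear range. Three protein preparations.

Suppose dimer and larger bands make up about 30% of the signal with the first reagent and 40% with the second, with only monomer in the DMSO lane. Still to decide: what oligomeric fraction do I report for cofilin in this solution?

I can't report an oligomeric fraction from this experiment. The 30% and 40% are cross-linking yields, and neither belongs in the model.

At about 18.5 kDa, 20 mg/ml is roughly 1.1 mM cofilin, with molecules only about 12 nm apart. A monomer carrying a half-reacted linker will collide with others constantly, so even protein that never associates could become linked. The reaction is irreversible and accumulates these encounters for an hour. Conversely, real oligomers are missed if their cysteines are badly placed or capped, or if the linker, at only about one per protein, runs out. The yields are thus neither upper nor lower bounds, and their difference may just reflect linker reach. The DMSO lane doesn't help, because SDS separates noncovalent oligomers.

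Next I'll use sedimentation equilibrium over a concentration series, under reducing conditions and without cross-linker, to fit an association constant. I can then calculate the fraction at cellular concentrations, roughly tens of micromolar, where weak association would give far less oligomer.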